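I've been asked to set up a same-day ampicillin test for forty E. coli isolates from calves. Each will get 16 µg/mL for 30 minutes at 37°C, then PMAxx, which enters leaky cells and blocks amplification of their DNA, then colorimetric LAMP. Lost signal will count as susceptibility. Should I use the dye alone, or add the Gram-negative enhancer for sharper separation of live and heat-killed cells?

I want to know about survival, but I'll be measuring passage through an envelope that my drug acts on. When a treatment touches a step in the readout, the signal can move while the process of interest stays put. Leukaemia cells given a blocker of lipid attachment to proteins seem not to differentiate, although the gene programme proceeds, probably because their markers can't reach the surface.

My equivalent of marker delivery is dye entry. Any extra entry into survivors would make a resistant isolate look treatable. Ampicillin followed by dye and enhancer can indeed silence resistant E. coli, possibly because mild wall stress and enhancer together let dye in. Live and heat-killed controls would still look perfect, since neither meets the drug.

So I'll start with dye alone: 25 µM, 10 minutes dark, 10 minutes illuminated on ice. The evidence is thin, so first I'll test known resistant and susceptible strains, with and without ampicillin, using no dye, dye alone and dye plus enhancer. I'll keep the condition where exposed resistant cells stay near the live signal and susceptible ones turn negative, and include both in every run. Each new drug gets its own comparison, because tetracycline needs the enhancer to reveal susceptibility.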